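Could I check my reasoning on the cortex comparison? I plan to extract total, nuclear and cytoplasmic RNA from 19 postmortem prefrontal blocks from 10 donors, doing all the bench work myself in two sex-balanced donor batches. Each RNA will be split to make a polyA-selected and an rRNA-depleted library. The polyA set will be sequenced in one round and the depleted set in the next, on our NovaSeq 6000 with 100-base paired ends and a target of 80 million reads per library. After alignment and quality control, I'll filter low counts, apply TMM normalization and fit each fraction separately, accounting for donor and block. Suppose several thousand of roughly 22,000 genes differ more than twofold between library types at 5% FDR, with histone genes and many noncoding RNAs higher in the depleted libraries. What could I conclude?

If I imagine this conclusion proving wrong despite clean quality control, the step I would revisit is sequencing, because library type coincides exactly with sequencing round. Donor and block terms cannot separate the two. But the round would have to shift thousands of genes more than twofold, and run effects on the same instrument with the same read format are normally far smaller. Nor would they selectively raise replication-dependent histone transcripts and many noncoding RNAs, which lack polyA tails. I consider that explanation very unlikely, although pooling both library types across runs would remove it cheaply.

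Next I wonder about postmortem degradation. Splitting each RNA matches the starting quality, but oligo-dT capture loses fragments severed from the tail, so long transcripts can be underrepresented. That could contribute appreciably, and I would look at 3′ coverage bias against RNA integrity. It is still a real difference between the methods on this tissue, so it limits how far the gene list generalizes without overturning the comparison.

I would conclude that library preparation substantially changes measured relative abundance in these cortical samples, with rRNA depletion recovering nonpolyadenylated RNAs that polyA selection largely misses. I would report each fraction separately, state that the methods were sequenced in separate rounds, and avoid merging the two library types as interchangeable measurements. I would not label every enriched gene nonpolyadenylated, since degradation and unspliced nuclear RNA can also favor the depleted libraries.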